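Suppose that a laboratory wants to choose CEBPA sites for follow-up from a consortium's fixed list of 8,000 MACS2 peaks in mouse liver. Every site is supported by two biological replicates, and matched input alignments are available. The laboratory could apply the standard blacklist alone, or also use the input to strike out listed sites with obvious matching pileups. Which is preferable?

Reproducibility is the natural first concern, but each site already appears in both replicates.

Bringing in a reference sample raises a subtler issue, since a reference that understates background can create apparent signal. When MACS2 is given an input, it recalculates local rates and can report many additional weak peaks, probably for that reason. Anyone calling peaks afresh should compare runs with and without it at a fixed fragment length.

For that to happen, however, the input must enter the test that admits sites. Here no peaks are being called. The list is fixed, and striking out entries cannot add any. A strong pileup in chromatin that never met the antibody also flags possible artifacts that a general blacklist may miss. The laboratory should take the second course: apply the blacklist, remove sites with matching input pileups, and choose from the remainder.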